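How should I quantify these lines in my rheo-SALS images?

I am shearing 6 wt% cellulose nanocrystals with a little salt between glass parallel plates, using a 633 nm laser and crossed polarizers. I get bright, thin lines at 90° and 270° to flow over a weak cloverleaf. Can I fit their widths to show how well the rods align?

Take images with no sample at several rotations of the bottom plate before fitting anything. Keep your beam position, polarizers, exposure and gain, and rotate the top plate too if you can.

The fixture or optics can throw exactly those lines through crossed polarizers, and fitting them would exaggerate alignment. Rotation matters most, because the lines can come and go as different glass enters the beam. One blank can miss them, and subtracting it is unreliable. Evidence on how common this is remains thin, and dust is only a suspected cause, so test your own setup.

If the empty plates show lines, clean up and rerun. Cover any survivors with wedges sized from the blanks, identical across images, and set those pixels to missing. Then profile your cloverleaf against azimuth within a fixed q band. Call obscured lobes unresolved, and describe the blanks and wedges in your caption.

If every blank is clear and the lines survive cleaning and reloading and follow shear reproducibly, keep them. They describe micron-scale structure, so rod alignment still needs birefringence or X-ray scattering.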